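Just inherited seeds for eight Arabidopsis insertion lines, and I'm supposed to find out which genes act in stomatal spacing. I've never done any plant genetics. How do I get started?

Start by getting a confirmed homozygous plant for each line, then compare its offspring's stomata with wild type. Inherited seed often still segregates, so don't trust the labels. Allow about three months.

Look up each line ID on TAIR and note the insertion position and background, usually Col-0. Exon insertions are the likeliest knockouts, while those in promoters, UTRs or introns can leave some working protein. Order the matching wild type and a known clustering mutant, such as too many mouths, from ABRC or NASC, and ask about your local rules for transgenic plants.

- Sow about 20 seeds per line on damp soil, keeping some in reserve. Chill at 4°C for three days to synchronize germination, then grow at 22°C with 16 hours of light, covered for the first week.
- At two to three weeks, extract DNA from a leaf of each plant. Design primers with the SIGnAL T-DNA tool and run two PCRs, one with the flanking gene primers and one with the right primer plus your collection's border primer. Homozygotes give only the border product, and heterozygotes give both. Always include wild type.
- Let homozygotes self, sleeve them, and collect seed from each separately at eight to ten weeks. If you find only heterozygotes, check their offspring, since the mutation may be lethal.
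- Grow that seed beside both controls on half-strength MS plates. At about ten days, image the cotyledon undersides by confocal after propidium iodide staining, or clear them for DIC if that is easier.
- Score 10 to 15 seedlings per line blind, recording stomatal density and the percentage of stomata touching another. Treat each seedling as one replicate and repeat with fresh sowings.

Wild-type stomata almost never touch, so frequent pairs or clusters are your hit. Confirm it with a second allele or complementation, because these lines often carry extra insertions. For normal-looking or mild lines, check the transcript by RT-PCR across and on both sides of the insertion, and blot if an antibody exists, since even reduced transcript can make enough protein to hide a defect. If in doubt, score a coding exon insertion or CRISPR deletion. Once you have a true null, consider redundant paralogs before ruling the gene out.

Genotype by PCR even if you have kanamycin handy, as resistance is often silenced in SALK lines.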